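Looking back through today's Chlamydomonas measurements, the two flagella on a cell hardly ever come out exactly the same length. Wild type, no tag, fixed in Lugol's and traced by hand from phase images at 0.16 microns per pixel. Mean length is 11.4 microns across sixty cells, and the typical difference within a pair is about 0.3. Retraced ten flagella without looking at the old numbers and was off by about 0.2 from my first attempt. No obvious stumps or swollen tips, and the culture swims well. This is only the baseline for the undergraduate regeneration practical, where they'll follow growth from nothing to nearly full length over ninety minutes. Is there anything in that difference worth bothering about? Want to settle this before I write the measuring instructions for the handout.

No, there's nothing worth bothering about. If retracing the same flagellum changes the answer by about 0.2 microns, two identical flagella will typically differ by that much too. Your 0.3 is only slightly larger, at about two pixels or under 3% of the length, and slight tilt or a little real variation would easily cover the rest. A mean of 11.4 microns is normal, and the students will be following a change over thirty times larger than that difference.

For the handout, I'd write:

1. Mix the culture gently and fix a sample in Lugol's before deflagellation, immediately afterwards, and then every ten minutes to ninety minutes. Record the actual fixation times.
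2. Use the same objective and camera settings throughout, and check the image scale (0.16 microns per pixel on this setup).
3. Take the first twenty cells with a flagellum in focus from base to tip, also including any that clearly have no flagella and recording those as zero.
4. Measure one flagellum per cell, choosing the clearer one regardless of length. Use Fiji's segmented line tool to follow the curve from the edge of the cell body to the tip.
5. Record lengths to the nearest 0.1 micron. Differences of a few tenths between repeat traces, or between a cell's two flagella, are expected.
6. Plot mean length and standard deviation against time, with the starting length as a horizontal line.

Warn them that stubs shorter than about a micron are hard to see in the phase halo, so the earliest points will be the least reliable. Having each student retrace five flagella blind, as you did, will give them their own estimate of measurement error.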